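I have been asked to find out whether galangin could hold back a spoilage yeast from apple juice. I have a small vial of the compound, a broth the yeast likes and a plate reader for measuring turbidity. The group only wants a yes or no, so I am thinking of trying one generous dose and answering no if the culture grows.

That wouldn't justify a no. In broth, galangin inhibits a reference Staphylococcus aureus strain, yet turbidity comes back at two to four times the lowest effective dose. Labs disagree on the pattern, and I can't assume either response shape for yeast, so I need to check mine.

I'll cover 8–512 µg/mL in doublings, include growth and solvent controls, and subtract a yeast-free galangin blank at each level. I'll read every well and count colonies if stronger doses inhibit less. My answer will be "no, within this range" only if the yeast grows throughout.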